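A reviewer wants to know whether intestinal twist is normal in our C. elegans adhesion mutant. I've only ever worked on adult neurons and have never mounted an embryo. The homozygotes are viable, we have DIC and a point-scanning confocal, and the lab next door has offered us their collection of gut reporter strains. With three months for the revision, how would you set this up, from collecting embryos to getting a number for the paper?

Borrow gut and general membrane reporters in different colours, and cross them in now. Nuclei can lie dorsal and ventral in unrotated rings, so DIC or nuclear GFP could make your mutant look falsely normal. Allow a month, practising on the reporter strain meanwhile.

Cut ten gravid adults in M9, transfer embryos to a 3% agarose pad, add a coverslip and seal with Vaseline. At 1.5-fold, roughly seven hours after first cleavage at 20°C, take confocal stacks at 63x with 0.5 µm steps, before twitching starts.

Reslice across rings 2 to 4. Call each rotated when both cell boundaries have moved the same way off the midline, leaving one cell dorsal and one ventral. Calibrate on wild type and match embryos by shape. Follow a few from before rotation to confirm it is clockwise from the anterior. Score about fifty per genotype, blind, over three days, ideally including unc-6, where rings 3 and 4 should nearly always fail. Report percentages rotated per ring and their difference with a 95% confidence interval.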